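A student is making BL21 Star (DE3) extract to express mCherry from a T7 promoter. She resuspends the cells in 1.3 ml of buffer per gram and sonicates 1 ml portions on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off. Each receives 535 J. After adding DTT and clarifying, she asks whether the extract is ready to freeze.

**1. What does 535 J in 1 ml tell you?**

The dose is 535 J/ml, essentially the optimum of about 540 for this setup.

**2. When would this strain benefit from run-off, a warm incubation after clarification?**

At roughly double that dose, extract loses activity, even for T7 expression. An hour at 37°C followed by another spin then restores some of it.

**3. What should she do?**

She should flash-freeze aliquots now, as usual. Her cells were not over-sonicated, so there is no such loss to recover.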